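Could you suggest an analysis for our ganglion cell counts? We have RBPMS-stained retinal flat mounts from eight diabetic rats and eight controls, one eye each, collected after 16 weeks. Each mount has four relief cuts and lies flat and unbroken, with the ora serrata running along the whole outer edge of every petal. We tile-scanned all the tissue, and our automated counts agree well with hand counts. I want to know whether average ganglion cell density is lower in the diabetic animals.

Divide each retina's total count by its own area and compare the groups.

That calculation goes wrong when dissection removes different amounts of the cell-poor periphery. Trimmed mounts then look denser while containing fewer cells, and the comparison has to be confined to a region they all retain. Your petals all end at the ora serrata, the retina's natural boundary, so your outlines already enclose the same anatomy. Cropping them would only discard useful tissue.

1. Code the images so that whoever traces them does not know the group, and confirm that they share one spatial calibration.
2. Trace each retina along the ora serrata and down both sides of each relief cut, so that bare glass adds nothing to the area. Exclude the optic disc in the same way every time.
3. Count the RBPMS-positive cells inside that outline, using the detection settings you have already checked.
4. Calculate density as cell count divided by tissue area in mm². This gives one value per rat and eight per group. Image tiles are not independent replicates.
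5. Plot all sixteen values. Compare the groups with Welch's t-test, provided the plot shows no strong skew or extreme values, and give the difference in means with its 95% confidence interval.
6. Report total counts and retinal areas alongside density. With complete retinas, the totals directly estimate the number of labeled cells per eye. Any difference in area would point to eye size or to shrinkage or stretching during processing, which can change density without changing cell number.

If the diabetic rats have lower densities and lower totals, you can read that as fewer labeled ganglion cells across the retina.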